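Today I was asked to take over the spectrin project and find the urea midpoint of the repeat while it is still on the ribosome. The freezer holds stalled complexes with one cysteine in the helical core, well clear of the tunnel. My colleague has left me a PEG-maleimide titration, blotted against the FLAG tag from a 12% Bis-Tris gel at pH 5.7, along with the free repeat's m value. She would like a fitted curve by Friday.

First I need to know which band is which. I would normally trust SDS to put one species at one height, but these chains still carry tRNA, and peptidyl-tRNA can run lower after a spell in intermediate urea. I could easily call that degradation, or leave it outside my box. It is only established for one protein system, so I will check ours.

I will repeat the series without PEG-maleimide, then load each sample with and without RNase A digestion. If the digests are level at free-chain height, any sag comes from the tRNA and tells me nothing about spectrin folding. If they are not, I must examine digestion, proteolysis and the gel itself.

Then I can move the boxes to suit each lane and take f = labelled/(labelled + unlabelled) from resolved, unsaturated bands. I will fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], assuming her m still applies. Baseline a, amplitude b and midpoint C will float. I will stop at about 3 M, because the ribosomes may come apart beyond that.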